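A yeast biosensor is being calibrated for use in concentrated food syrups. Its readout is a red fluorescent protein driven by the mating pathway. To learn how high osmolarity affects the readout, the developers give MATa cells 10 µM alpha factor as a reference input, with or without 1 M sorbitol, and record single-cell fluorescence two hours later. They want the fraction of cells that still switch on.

Begin with what the detector counts. Let d be the dead fraction, p the fraction of living cells that switch on, and q the fraction of dead cells that pass the red threshold, which they can do without making reporter. Then

observed red fraction = (1 − d)p + dq.

The observation approximates p reliably only when d is small. Sorbitol-only controls cannot establish that, because d depends on the combination. With this much pheromone, d can approach one-third in 1 M sorbitol but is nearer one-twentieth in 0.75 M KCl. The largest improvement therefore comes from calibrating in KCl.

Next, measure d under the combined treatment by adding 0.01% methylene blue and dividing blue cells by several hundred counted. Treat reporter-free cells identically to reveal false red signal. Exclude dead cells by a criterion unrelated to the reporter, so that the dq term disappears and p is red survivors divided by all survivors. Report d alongside it.

These rough values rest on limited strain evidence, and the mechanism is unknown. Measure d afresh in each syrup.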